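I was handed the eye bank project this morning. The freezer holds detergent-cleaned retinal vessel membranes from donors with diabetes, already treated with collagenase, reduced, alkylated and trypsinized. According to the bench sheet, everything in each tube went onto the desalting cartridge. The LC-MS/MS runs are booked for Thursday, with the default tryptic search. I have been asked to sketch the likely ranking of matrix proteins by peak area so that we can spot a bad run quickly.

My first instinct is to put collagen IV near the bottom, since the search will miss helix fragments with collagenase-cut ends. But that is an argument about coverage, and I am ranking area. A few intense peptides can carry a protein. Nothing was poured off, so the resistant NC1 domains were there for trypsin to cut. They are the likely reason collagen IV stays strong in such digests, though that is unproven.

I will therefore pencil it in near the top, at around a sixth of matrix signal, several times nidogen 1. I won't promise first place, because the summed laminins could beat it.

On Thursday I need to drop cellular proteins, divide each chain's area by the matrix total, multiply by 100, and add up the collagen IV chains. Then I will see whether α1 is about double α2, using repeat injections to judge the scatter. If collagen IV looks feeble, I will check for undissolved material and look at the NC1 peptides before blaming the enzyme. My slide must say "share of signal," since none of this measures mass.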